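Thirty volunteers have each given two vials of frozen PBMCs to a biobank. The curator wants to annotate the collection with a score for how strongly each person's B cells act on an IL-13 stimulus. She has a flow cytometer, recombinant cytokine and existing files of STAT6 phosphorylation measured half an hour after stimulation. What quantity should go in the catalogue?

The natural first choice is the rise in pSTAT6, but consider what produces it. A donor has full-length IL-13Rα1, F, and a variable amount of the truncated LOR1a isoform, T. Both support phosphorylation. However, T induces many genes weakly and antagonizes F. As T/F increases, function can therefore fall while pSTAT6 barely moves. The score must come from further downstream, for example from CD23.

Next-day CD23 positivity reflects the starting level S, the loss in culture L and the induction I. Treated cells give S − L + I, and untreated cells give S − L. Subtracting the fresh value would leave I − L, whereas subtracting the parallel culture isolates I:

Score = %CD23-positive with IL-13 − %CD23-positive without IL-13.

To obtain it, culture negatively selected B cells for about 24 hours with 20 ng/mL IL-13 or medium alone, then gate on live CD19-positive cells. Lower the dose if nearly all turn positive.

Retain pSTAT6 as a secondary annotation showing whether signaling began. The argument rests on little donor data, so plot both measures and confirm the highest and lowest scores with the spare vials.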